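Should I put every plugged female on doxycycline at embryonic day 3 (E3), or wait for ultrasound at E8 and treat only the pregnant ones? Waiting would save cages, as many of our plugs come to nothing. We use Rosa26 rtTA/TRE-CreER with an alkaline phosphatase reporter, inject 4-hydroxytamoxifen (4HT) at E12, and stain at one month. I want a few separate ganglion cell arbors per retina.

Best answer. Your options differ in how much of development passes before the inducible promoter is first used. That can matter even when both allow ample time to make protein, because a promoter that stays dormant in the embryo can lose its ability to respond. Epigenetic silencing is the probable explanation, though in these mice it is inferred and hasn't been measured.

Waiting for the scan keeps your Tet promoter dormant beyond about E5, after which this driver labels few or no ganglion cells. Four days of doxycycline would look generous on paper, yet you would raise pups for a month to stain mostly empty retinas. Extra 4HT doesn't make up for it.

Treat from the plug date and accept the spare cages. Doxycycline needs to start at E2–E4, although the injection comes more than a week later. A reasonable pilot is 1 mg/mL in drinking water from E3 to E13. Use the scan just to remove nonpregnant females. Don't go all the way back to conception, since that allows some recombination without 4HT. Keep a few doxycycline-only litters, and if they show label, reduce the concentration or shift to E4. Then adjust the 4HT until as many retinas as possible hold 1–50 traceable cells.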